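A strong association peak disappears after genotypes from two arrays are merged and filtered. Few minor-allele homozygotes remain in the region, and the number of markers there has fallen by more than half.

My best bet is that the merge or filtering removed the informative markers or homozygous calls. Trace the original lead SNPs through each step, recording genotype counts, missingness and exclusion reasons by array.

1. If markers vanish at the merge, you probably kept only those shared by both arrays. A call-rate filter does the same, because array-specific SNPs look missing in everyone else. Clean and impute each array separately against one reference, then combine variants with imputation R² above about 0.8 in both.

2. If they fail Hardy-Weinberg filtering, the departure may be real, reflecting selection, case enrichment or pooled populations. Test within populations, in controls where applicable, and restore markers with clean clusters.

3. If homozygotes become missing or heterozygous, suspect poor calling of the rare cluster or conflicting duplicate calls. Inspect intensity plots and recall them. If the individuals themselves disappeared, check relatedness, heterozygosity and ancestry exclusions.

4. If allele frequencies disagree between arrays, harmonize build, strand and allele coding, especially at A/T and C/G SNPs.

Rerun the original genotypes using only the retained individuals. A surviving peak points to marker loss or altered calls, while a vanished peak points to sample loss. Fit a genotypic model too, since a few homozygotes can carry an entire recessive signal.

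If merging remains troublesome, meta-analyze the arrays separately, and confirm any single-array peak with an independent assay.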